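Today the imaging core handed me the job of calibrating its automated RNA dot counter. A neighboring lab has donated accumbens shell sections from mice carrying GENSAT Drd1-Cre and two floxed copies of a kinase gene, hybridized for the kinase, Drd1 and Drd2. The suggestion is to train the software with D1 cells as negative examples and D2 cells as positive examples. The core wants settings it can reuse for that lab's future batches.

Before training anything, I need to know whether those labels are true. This driver can remove a floxed transcript from most shell D2 neurons. Low adult marker overlap is no reassurance, because any earlier Cre expression could have left a permanent deletion. I might be teaching the software that depleted cells are normal.

I will ask for Cre-negative and germline-null tissue and stain all three genotypes together. The Cre-negative and null sections will set my intensity and dot-count thresholds. With a one-dot rule, something like a fifth of null cells can pass, so I will also check whether the probe reaches retained exons and request RT-PCR across the deletion to look for truncated RNA.

Then I will lock the settings, score blind, and convert each population's positive fraction to retention: (conditional − null) / (control − null). Selective loss would put D1 near zero and D2 near one. Evidence for D2 loss is limited and may not extend to this kinase, so the donated sections have to be treated as unknowns.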